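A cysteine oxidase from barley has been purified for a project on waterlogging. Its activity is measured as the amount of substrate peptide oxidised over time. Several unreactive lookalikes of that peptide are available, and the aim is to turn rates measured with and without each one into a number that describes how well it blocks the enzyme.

Most people would incubate enzyme with the lookalike first, to allow slow binding. Consider what the resulting rate contains.

Let v be the vehicle rate, f the fraction of activity left by inhibition, and A any enhancement caused by exposure to the mimic. In a simple model, the candidate rate is v × f × A, so

R = candidate rate / vehicle rate = f × A.

The control cancels v but leaves A. Whenever A exceeds 1/f, an inhibitor appears to activate. With Arabidopsis PCO4, preincubation can push R several-fold above one.

Estimating f therefore requires keeping A near one, which means denying the mimic time alone with the enzyme. Add it together with substrate, fit linear rates, and look for R below one beyond control scatter. Confirm by dose-response in that order, remembering that some enhancement may survive.

The evidence covers only PCO4, so test a few candidates on the barley enzyme both simultaneously and after six minutes of preincubation, each with vehicle and unrelated-peptide controls. If preincubation raises R, screen simultaneously. If the orders agree, preincubation is reasonable.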